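Dear colleague,

Calibrated filaments are meant to find the lightest touch that makes a rat flinch. A set chosen for paws often stops short of what the chin requires while the animal eats, so real sensitivity goes unrecorded however often you test. Any probe that falls short of threshold has this weakness, which brings me to your project.

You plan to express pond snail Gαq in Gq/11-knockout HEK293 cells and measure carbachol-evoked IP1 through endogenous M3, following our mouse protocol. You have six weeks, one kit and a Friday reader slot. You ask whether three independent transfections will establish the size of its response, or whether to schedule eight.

Both schedules inherit their stimulus from a strong responder. If our mouse conditions are paw filaments to your snail protein, eight repeats will only make a false negative more convincing.

Here, simply pressing harder may not suffice. Nematode Gαq can stay silent despite high carbachol, and with either RIC-8A or added M3, yet respond to the pair, possibly because folding and coupling both limit it. Findings vary among laboratories, and snails need their own check.

So begin with 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg vector per 10 cm dish. Compare both helpers, each and neither, with Gαq-free partners, across three transfections. Then plan further replicates around whichever condition responds.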